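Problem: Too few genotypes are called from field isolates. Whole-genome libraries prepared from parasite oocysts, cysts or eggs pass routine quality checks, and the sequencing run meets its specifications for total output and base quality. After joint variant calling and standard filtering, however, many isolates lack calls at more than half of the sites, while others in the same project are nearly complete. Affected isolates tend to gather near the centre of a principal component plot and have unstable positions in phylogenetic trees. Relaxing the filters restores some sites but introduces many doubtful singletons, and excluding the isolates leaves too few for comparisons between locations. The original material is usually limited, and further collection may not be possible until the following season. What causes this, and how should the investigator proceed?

The likeliest cause is low parasite coverage because much of the DNA came from bacteria, host or food. Library and run checks cannot detect this, and mean imputation of missing genotypes pulls isolates towards the centre of the plot.

Compare mapping rate, duplication and coverage between good and poor isolates, and classify unmapped reads with Kraken2.

- Low mapping with abundant foreign reads indicates contamination. Sequence deeper if the shortfall is a few fold, or use hybrid capture on existing libraries if it is larger. Clean remaining material by flotation and, where tolerated, bleach. For Eimeria, check whether the poor isolates were extracted or frozen soon after harvest. If so, holding unfrozen oocysts in 2% dichromate at room temperature for about five weeks may help, probably by letting foreign DNA decay. Test an aliquot by qPCR for parasite copies per nanogram.
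- High duplication or patchy coverage indicates too little input or amplification bias. More reads will help little, so rebuild with microscopically confirmed lysis and fewer PCR cycles.
- Divergent reads covering mainly conserved genes suggest another species. Check a barcode locus and change the reference.
- Good depth with missing calls suggests a calling problem, such as mixed infections failing haploid filters. Inspect allele balance and ploidy settings.

Meanwhile, keep the quality filters and retain shallow isolates using genotype likelihoods in ANGSD and PCAngsd, or project them onto axes built from the good isolates. Build trees from well-covered samples, and check that missingness does not track location. Targeted amplicons are the fallback for the poorest samples. In future, sequence every library shallowly first and pool by parasite content.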